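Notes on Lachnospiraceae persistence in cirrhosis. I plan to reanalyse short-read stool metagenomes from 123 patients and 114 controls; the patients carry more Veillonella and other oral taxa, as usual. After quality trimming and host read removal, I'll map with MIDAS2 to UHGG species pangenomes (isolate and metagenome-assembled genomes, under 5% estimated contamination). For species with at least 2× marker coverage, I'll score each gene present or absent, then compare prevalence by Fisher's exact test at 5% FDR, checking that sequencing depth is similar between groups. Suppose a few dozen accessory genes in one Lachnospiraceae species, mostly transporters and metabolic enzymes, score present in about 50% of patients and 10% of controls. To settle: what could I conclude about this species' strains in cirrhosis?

My first thought is that a present call only means that reads mapped to a gene filed under this species. It doesn't tell me which organism supplied them. Could the genes belong to something else? A 5% contamination limit allows up to roughly 150 genes in a 3,000-gene assembly, and marker-based estimates can miss foreign contigs altogether. Because a pangenome pools many assemblies, one stray contig could supply a few dozen apparent accessory genes.

If that contig came from Veillonella or Streptococcus, it would attract reads wherever those taxa expand, especially if their own pangenomes are missing from the mapping index. With the Lachnospiraceae species at only 2× coverage, less than about 1× of foreign coverage could trigger a call. Oral expansion in cirrhosis can easily provide that, giving 50% versus 10%. Transporters and metabolic enzymes fit ordinary foreign chromosome perfectly well. Neither matched depth nor FDR control helps, since the difference in reads is real.

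So I couldn't yet conclude that the strains differ, and I think the likeliest reading is reference contamination tracking oral taxa. I'd trace each gene to its source contig, classify that contig and its genes against all of UHGG and oral isolate genomes, and ask whether gene coverage follows the Lachnospiraceae markers or an oral species. High coverage in samples lacking the supposed host would be telling. I'd keep only genes that track the host and have support from isolates or patient assemblies with Lachnospiraceae flanking sequence. Those would show a strain association with cirrhosis, though not a cause of persistence.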